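Three days after seeding, a blood-brain barrier grown from mouse stem cells still leaks. Many human models are tight in two days, but this one, for unknown reasons, needs a week. A borrowed timetable makes an unfinished process look like a failed one.

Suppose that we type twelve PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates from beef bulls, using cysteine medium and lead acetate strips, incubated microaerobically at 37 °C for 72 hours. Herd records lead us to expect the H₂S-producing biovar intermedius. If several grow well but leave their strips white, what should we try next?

Here too, an ability is judged at one fixed moment, when slow and incapable cases can look identical. The white strip corresponds to the leaky cell layer, and a sluggish producer would be misfiled as the non-producing biovar venerealis. The analogy cannot tell us how often, but limited evidence suggests that about a fifth of intermedius isolates are still negative at 72 hours.

A negative at that point therefore does not establish biovar venerealis, however good the growth. Mark it pending, continue incubating in a sealed container with an uninoculated control, and read again at five days, when most slow producers will have blackened their strips. Test the remainder by L-cysteine transporter PCR, which gives 714 bp for intermedius and 310 bp for venerealis.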